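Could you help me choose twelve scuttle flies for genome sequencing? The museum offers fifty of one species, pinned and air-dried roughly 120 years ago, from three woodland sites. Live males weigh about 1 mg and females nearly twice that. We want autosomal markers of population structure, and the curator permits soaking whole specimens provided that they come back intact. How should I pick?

Harm to the specimens is what most people would fret over, but a gentle soak should leave the exoskeleton whole, though it can fade colour and shrink the abdomen, so show the curator one treated fly before doing the rest. I would think harder about choosing between large and small bodies that dried unaided. Decay continues until the water is gone, so extra tissue may come with extra damage. If you chose females for their bulk, you could spend your twelve places on the poorest DNA.

In old pinned Drosophila, weak libraries can fall mainly among the heavier females, possibly for this reason, while a 1 mg male can yield a good genome. Not every laboratory finds that, and for scuttle flies it is only a suspicion.

Start with three of each sex from one site and collecting series. Soak each in lysis buffer with proteinase K for two hours at 56°C without shaking, then sequence shallowly with paired 50 bp reads. Compare insert length, mapped fraction and duplication. So small a pilot is only a rough guide, but unless the males look worse, fill the remaining six places with males.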